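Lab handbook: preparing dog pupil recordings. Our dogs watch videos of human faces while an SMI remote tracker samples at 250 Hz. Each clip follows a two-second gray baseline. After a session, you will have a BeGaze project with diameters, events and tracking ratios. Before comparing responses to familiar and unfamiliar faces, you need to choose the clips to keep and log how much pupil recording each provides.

1. Treat the tracking ratio as preliminary. It does not penalize blinks, and SMI's blinks apparently have no maximum length. A dropout can therefore erase over a third of an eye's data from a clip scoring 98%.
2. Export timestamps, diameters and labels for each eye, because one can vanish alone.
3. In the eye you will analyze, count positive diameters without blink labels before interpolation hides the gaps. Divide by 250 for measured seconds, then by clip duration for coverage.
4. Reject clips with a blink over 5,000 ms, which is far beyond ordinary blinking. Inspect coverage too, because short gaps add up.
5. Require 200 valid baseline samples and no baseline blink over 500 ms, since every corrected value depends on the baseline.
6. Trim 100 ms on each side of blinks to remove eyelid artifacts, finish cleaning, and recount for usable seconds.
7. Log exclusions by rule and the median and minimum measured and usable seconds, so readers know what remains.

These cutoffs are practical starting values. Adjust them after plotting our dogs' blink durations and coverage.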